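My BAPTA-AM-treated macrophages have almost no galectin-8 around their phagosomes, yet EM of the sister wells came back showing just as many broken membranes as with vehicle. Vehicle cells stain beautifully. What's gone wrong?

Quite possibly nothing has gone wrong. BAPTA-AM can prevent galectin-8 from accumulating on phagosomes that are still breaking, which fits your EM, and your vehicle cells show that the stain works. Avoid describing it as protection.

My first bet is this loss of recruitment. Galectin-8 doesn't need calcium to bind sugars, but its recruitment appears to depend on local calcium leakage from the phagosome, by an unknown mechanism. Co-stain for galectin-3, whose recruitment survives chelation, and score each channel independently. If it still arrives, the glycans are accessible and galectin-8 is underreporting damage. If both disappear, look at lesion size and glycan availability. Fixing at 15, 30, 60 and 120 minutes will also catch a shift in timing.

Next comes a side effect of loading. BAPTA-AM has calcium-independent effects, and cells with leaky plasma membranes can lose soluble galectin-8. Check whether the diffuse cytosolic staining survives, and test propidium iodide exclusion. Try 5, 10 and 25 µM for 30 minutes, followed by a wash. Include equimolar EGTA-AM, but expect galectin-8 to persist, because EGTA binds too slowly to catch a fast, local calcium signal.

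The other possibility is that the EM overstates damage in both groups, since processing and sectioning can tear membranes around hard particles. Have the images scored blind, ideally alongside phagosomes containing a non-damaging particle.

The quickest way to separate these is to preload lysosomes with fixable 10 kDa fluorescent dextran, at about 0.25 mg/ml overnight with a three-hour chase. Add particles, image leakage live, then fix and stain the same cells for both galectins, including a BAPTA-AM well without particles. Leakage without galectin-8 in healthy cells supports failed recruitment, leakage without particles indicates toxicity, and retained dextran puts the EM in doubt. Whenever you chelate, compare damage by galectin-3 and report galectin-8 separately. Use leakage for small lesions, which galectin-3 can miss.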